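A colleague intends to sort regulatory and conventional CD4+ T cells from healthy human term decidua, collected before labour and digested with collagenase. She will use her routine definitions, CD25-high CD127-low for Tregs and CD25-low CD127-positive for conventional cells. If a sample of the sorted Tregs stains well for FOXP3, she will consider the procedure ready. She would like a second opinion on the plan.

The main weakness is that her quality check cannot see what her gate loses. Some Tregs in such digests express CD127, so any above her cutoff will go to waste while the collected cells may still look excellent.

She should assess the gates on unsorted digest, particularly as results are not consistent from lab to lab. That means staining CD4, CD25, CD26 and CD127, fixing, and then staining FOXP3 and Helios. Keeping the CD25-high line in one place, she can set a CD127-low gate beside a CD26-low gate. For each, the number of double-positive cells inside should be divided by all gated cells for purity, and by all double-positive CD4+ cells for recovery.

CD26 belongs in the comparison because it is low on decidual Tregs and present on their conventional neighbours. It gives a usable enrichment, although an advantage over CD127 has not been established.

I recommend adding this check and changing her initial definitions to CD25-high CD26-low for Tregs and CD25-low/intermediate for conventional cells, with no CD127 requirement for either.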